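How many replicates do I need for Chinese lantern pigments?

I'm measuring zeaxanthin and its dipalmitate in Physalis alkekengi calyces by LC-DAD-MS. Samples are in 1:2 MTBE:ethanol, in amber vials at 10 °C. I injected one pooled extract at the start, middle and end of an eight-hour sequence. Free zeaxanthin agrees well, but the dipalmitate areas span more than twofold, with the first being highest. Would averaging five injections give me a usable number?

Areas like these arise when a compound gradually leaves solution, so that each injection draws less of it. Zeaxanthin dipalmitate is extremely apolar and probably crystallizes in a chilled vial, even with MTBE present, while free zeaxanthin stays dissolved. Extra injections would only lengthen the wait and lower your average.

That mechanism is not proven, so check it. If the 450 nm peak falls along with the MS signal, ionization drift is unlikely. Then bring the pooled vial to room temperature, mix it and inject again. A rebound supports precipitation.

The main fix is to run your autosampler at 20 °C. Put 0.1–0.2% BHT in the extraction solvent to handle oxidation, keep the extracts dry at −20 °C, and redissolve them just before the run, MTBE first.

Next, inject your most concentrated sample hourly from loading through eight hours. Fit area against time, and take 100 × slope / intercept as the percent change per hour. If it still falls, dilute or add MTBE as peak shape permits. Once it is flat, choose your replicate count from the remaining scatter.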